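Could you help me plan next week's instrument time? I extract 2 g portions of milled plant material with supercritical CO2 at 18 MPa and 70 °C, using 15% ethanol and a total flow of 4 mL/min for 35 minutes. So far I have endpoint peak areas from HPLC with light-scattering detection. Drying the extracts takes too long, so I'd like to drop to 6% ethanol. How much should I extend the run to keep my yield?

First find out how high the 6% curve goes. It may flatten below your present yield, in which case scaling up the time will disappoint, or it may keep climbing and nearly catch up. Laboratories report both, so your material has to settle it.

Begin by calibrating the detector. Light scattering is nonlinear, and raw areas can understate the dilute late fractions.

Next, run both ethanol levels in duplicate, changing vials at 5, 10, 20, 35, 50 and 70 minutes. Plot cumulative mg/g against solvent used per gram, F, which for you is 2 mL/g for every minute. Fit Y = A(1 − exp(−kF)), giving each level its own A and k.

Multiply the 35-minute yield ratio by the 6% run's own gain from 35 to 70 minutes. Expect roughly 1.1 for that gain only if the curve has flattened. If it is still rising, keep collecting.

If it levels off low, re-extract the residue at 15% to confirm that product remains. Then explore ethanol, temperature and pressure together in a Box-Behnken design with replicated center points. Stopping a strong extraction earlier may be your best way to shorten drying.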